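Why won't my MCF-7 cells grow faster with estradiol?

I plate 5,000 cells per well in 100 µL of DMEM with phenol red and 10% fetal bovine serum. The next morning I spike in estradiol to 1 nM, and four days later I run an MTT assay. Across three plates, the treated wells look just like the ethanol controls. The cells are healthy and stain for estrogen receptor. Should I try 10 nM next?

Best answer: Keep the dose, but change the medium every day. These cells appear to release factors, still unidentified, that drive growth and blunt their response to estradiol. Extra hormone, daily spikes and top-ups all leave those factors in the well. Saturation by background estrogen is unlikely, since 10% serum supplies only about 7 pM estradiol and phenol red contributes little.

Drop to about 1,000 cells per 100 µL and let them attach overnight. Add 5 µL of 1 µM estradiol to 5 mL of fresh, warm medium, and prepare an ethanol-matched control. Empty a few wells at a time, immediately running 100 µL of the appropriate medium down the wall. Do this at the start and every 24 hours, controls included.

The evidence comes from one laboratory and mostly from three-day, 12-well assays, so first compare changed and unchanged wells at two densities, reading on days two and four. Calculate (treated − blank)/(vehicle − blank) with each condition's own vehicle. Choose subconfluent conditions where the response lasts, and confirm it by counting cells.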